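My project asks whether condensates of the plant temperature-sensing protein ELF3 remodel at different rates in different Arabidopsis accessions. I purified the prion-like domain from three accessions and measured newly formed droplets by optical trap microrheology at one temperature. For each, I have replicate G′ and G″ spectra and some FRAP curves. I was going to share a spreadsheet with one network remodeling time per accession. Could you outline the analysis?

The main decision is which time goes in that spreadsheet. Use the longer of two Maxwell relaxation times fitted to the complete spectra.

Reading off 1/ω where the moduli are equal is tempting, but that value tracks the faster, presumably conformational, mode once its viscosity tops about 25% of the slower mode's. Suppose the times were 20 and 600 ms, with the fast viscosity half the slow one. The equations put the crossover time near 23 ms. That sample would appear quicker than a single-mode sample relaxing in 100 ms, although its network is six times slower.

First, put ω in rad/s and set up G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. Mode 0 is fast and mode 1 is slow, each with a nonnegative viscosity η and time τ.

Second, fit the two equations as one problem with common parameters, using error-weighted or logarithmic residuals and a range of starting points.

Third, see whether the data justify that complexity by inspecting residuals and an information criterion. Set an unresolved τ₀ to zero, or use a single mode if it does as well.

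Fourth, bootstrap the replicates and confirm that your frequencies bracket 1/τ₁. An unstable τ₁ calls for lower-frequency measurements.

Fifth, test the total viscosity, η₀ + η₁, against G″/ω at the low end and against tracking of embedded beads. Evidence is mixed on whether FRAP reflects viscosity, so compare it with bead tracking under identical conditions before letting it challenge the fit.

Finally, enter τ₁ with its interval, add columns for τ₀ and η₀/η₁, and mark accessions that differ by less than the uncertainty as unresolved. If any droplets age quickly, gel or show power-law spectra, note that one remodeling time may not exist for them.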